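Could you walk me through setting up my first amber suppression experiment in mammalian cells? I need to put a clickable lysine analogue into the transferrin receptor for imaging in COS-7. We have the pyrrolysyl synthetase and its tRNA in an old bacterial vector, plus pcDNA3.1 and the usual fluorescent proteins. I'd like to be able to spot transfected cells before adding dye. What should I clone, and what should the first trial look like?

I'd build three plasmids, one carrying the synthetase, one the tRNA, and one your amber receptor with a C-terminal GFP. Green cells will then be both transfected and reading through the stop codon.

1. Sequence your synthetase. For live imaging with TCO*A-lysine and tetrazine dyes, you want Y306A and Y384F in the M. mazei enzyme (Y271A and Y349F in M. barkeri). Move it into pcDNA3.1 with a Kozak sequence and an N-terminal nuclear export signal.
2. Clone the tRNA, without its terminal CCA, under a U6 promoter, since the bacterial cassette won't work. Aim for four copies because tRNA is usually limiting. Use a plain backbone such as pUC19, as a strong Pol II promoter like CMV on the same plasmid can reduce tRNA output. A ready-made mammalian synthetase/tRNA plasmid from Addgene would save you both steps and often works well. Any penalty for this tRNA is uncertain, so if that route gives few green cells, compare it with separate plasmids at equal copy numbers, scoring the percentage of green cells as well as brightness.
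3. Clone receptor-GFP into pcDNA3.1, ending in TAA. Make three variants, each with one TAG in an exposed ectodomain loop, away from glycosylation sites and the transferrin-binding and dimer surfaces.

For the first trial, test each variant with and without the amino acid. Include receptor-GFP without a TAG, given both amino acid and dye, to measure background.

1. Transfect COS-7 at 70% confluence in eight-well glass chambers, using about 125 ng of each plasmid per well.
2. Add 250 µM TCO*A-lysine at transfection. Make a 100 mM stock in 0.2 M NaOH with 15% DMSO, and dilute it fourfold in 1 M HEPES just before use.
3. After 24 hours, rinse and give the cells one to two hours in fresh medium to clear free amino acid.
4. Find green cells, add 1.5 µM cell-impermeant tetrazine dye, such as sulfo-Cy5, for 10 minutes at 37°C, then wash and image. Label on ice for surface signal only, as the receptor internalizes within minutes.

Expect the variants to be dimmer than the control. If none turns green, check suppression with an amber GFP reporter. If they're green but unlabelled, try fresh dye, then another site. Once one works, confirm that it still takes up fluorescent transferrin.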